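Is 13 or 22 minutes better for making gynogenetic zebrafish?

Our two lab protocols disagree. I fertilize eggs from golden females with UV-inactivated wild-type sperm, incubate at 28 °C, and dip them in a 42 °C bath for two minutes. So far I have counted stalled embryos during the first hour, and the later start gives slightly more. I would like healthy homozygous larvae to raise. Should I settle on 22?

Start at 18 minutes instead. Both protocols double the genome, but stall counts cannot tell you which embryos will stay healthy. At 13 minutes the pronuclei are converging, and at 22 mitosis is beginning. Heat is best tolerated in the brief pause, about two minutes long, after fusion and before prophase.

Support for this timing is still modest, and it does not guarantee more larvae per egg or better adult survival. Check it by splitting several clutches across starts two minutes apart, from 12 to 24. Count eggs treated, clean stalls, normal day-one embryos and inflated swim bladders at days five to seven.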